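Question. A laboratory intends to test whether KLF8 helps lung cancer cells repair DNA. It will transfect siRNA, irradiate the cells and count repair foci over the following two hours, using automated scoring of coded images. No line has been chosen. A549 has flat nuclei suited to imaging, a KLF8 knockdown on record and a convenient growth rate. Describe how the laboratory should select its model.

Model answer. Observer bias is the familiar objection to counting foci, but automated scoring of coded images removes it. The vulnerable step is inferring that a gene is expressed because it has been silenced before. Standard checks do not secure that inference: a normalised control equals one at any abundance, and a band may belong to another protein. Where the target is negligible, silenced and control cells are effectively alike. Identical repair curves would then be taken, wrongly, to exclude a role for KLF8.

A549 presents this risk, since its baseline KLF8 mRNA lies below about half a part per million, and siRNA is unlikely to be informative there. The laboratory should gather untreated controls for each candidate from several unrelated RNA-seq studies and calculate 1,000,000 × KLF8 / the protein-coding total. Values consistently below one, with the housekeeping gene TBP well detected, outweigh a single functional paper. It should then measure its own stocks, before and after irradiation in case the gene is induced, calculating 2^−(Ct KLF8 − Ct TBP) and checking protein with a validated antibody. Knockdown should begin only in a line with clear expression under those conditions.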